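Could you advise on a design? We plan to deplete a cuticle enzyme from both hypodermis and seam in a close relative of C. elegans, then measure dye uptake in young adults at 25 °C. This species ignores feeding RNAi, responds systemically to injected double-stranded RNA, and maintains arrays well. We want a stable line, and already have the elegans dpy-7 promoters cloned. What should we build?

You have two compartments to cover and drivers suited to one. It's tempting to let transport make up the difference, but a signal that travels well after one kind of delivery may have little reach after another.

Your injections don't show that a hairpin made in the hypodermis will silence the seam. If it doesn't, the seam will keep making enzyme, and you could underestimate the enzyme's contribution to the barrier.

In C. elegans itself, an intron-spaced hairpin, apparently under dpy-7syn1, can strongly suppress hypodermal GFP with no obvious change in the seam, although systemic RNAi works. This is unexplained, and other labs' results on spread are mixed, so I only suspect it in your species.

I'd plan on two hairpins. Use dpy-7syn1 for the hypodermis, since the native promoter's faint activity in dividing seam cells would confuse a test of spread. For the seam, try the first srf-3 intron with minimal pes-10. Confirm both expression patterns, then test each driver's GFP hairpin against reporters in both tissues, holding exposures at non-carrier settings. Unless one driver clearly silences both, put both enzyme hairpins in your line.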